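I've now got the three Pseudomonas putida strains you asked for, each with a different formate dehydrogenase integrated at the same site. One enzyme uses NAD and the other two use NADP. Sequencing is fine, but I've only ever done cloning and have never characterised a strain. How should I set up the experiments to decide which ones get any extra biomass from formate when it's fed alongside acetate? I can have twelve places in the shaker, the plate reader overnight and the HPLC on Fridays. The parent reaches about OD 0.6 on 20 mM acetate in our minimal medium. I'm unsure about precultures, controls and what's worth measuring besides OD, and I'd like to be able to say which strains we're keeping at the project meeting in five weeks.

Compare each strain's peak biomass on 20 mM acetate with and without formate, and keep those that gain more than the parent. The parent is your key control because P. putida has its own formate dehydrogenases. Formate supplies reducing power that spares acetate, so expect modest gains.

In week one, run all four strains in the plate reader at 30 °C on acetate with 0, 10, 20, 40 and 80 mM sodium formate, in triplicate. Pick the highest dose that barely slows growth. For every experiment, take fresh colonies through LB and then overnight in acetate minimal medium, wash, and inoculate at OD 0.02.

In weeks two to four, do one flask run weekly, using 50 mL in 250 mL baffled flasks at 200 rpm. Eight places cover the four strains with and without formate, giving three independent replicates overall. Use the other four for formate-only controls the first time, which shouldn't grow, and duplicate mixed cultures afterwards. Read OD hourly near the plateau, since it can fall once acetate runs out.

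Freeze filtered supernatants from the start, mid-growth and peak for Friday's acetate and formate measurements. An organic acid column with 5 mM sulfuric acid resolves both. Measure dry weight from 40 mL at the peak, because cell size and storage polymer can distort OD. Check final pH too, as consuming both salts raises it, and increase the buffer for everyone if it passes about 7.8.

Use week five to compare grams of biomass per mole of acetate, and extra biomass per mole of formate consumed. Keep strains that beat the parent's gain in all three runs by more than your duplicates differ. If none does, assay lysates at 340 nm with formate and each cofactor. Inactive strains need their expression fixed, while active ones deserve a fed-batch or chemostat test, especially if formate mostly disappeared after the acetate was gone.

Extra NADPH on formate can sometimes cause enough oxidative stress to hide its benefit, though this varies between organisms and may not apply to P. putida. Before dropping an active NADP strain, grow it and the parent on acetate plus formate with the antioxidant butylated hydroxytoluene (10 mg/L) or solvent alone, and keep it if protection puts it ahead.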